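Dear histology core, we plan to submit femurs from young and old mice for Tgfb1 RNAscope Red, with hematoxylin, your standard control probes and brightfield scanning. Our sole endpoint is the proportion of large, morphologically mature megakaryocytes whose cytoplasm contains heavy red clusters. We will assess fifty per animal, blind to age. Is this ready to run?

Thanks for the details. Reading a coloured label in dark, congested tissue always makes us ask what could be concealed, since faint signals drop out first and their owners get recorded as negative. In marrow, tightly packed nuclei hide dots in the small cells. Anyone asking which cells express Tgfb1 therefore needs to image the red product's fluorescence through a TRITC/Cy3 filter.

Dots will very likely be hidden on your slides too, but they can bias a result only if they contribute to it. Small cells enter neither your numerator nor your denominator, and overlooking a faint dot won't change whether a megakaryocyte has heavy cytoplasmic clusters. Both the cells and the staining that you are counting are conspicuous in brightfield. Please send the femurs, and we will stain and scan them as requested.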